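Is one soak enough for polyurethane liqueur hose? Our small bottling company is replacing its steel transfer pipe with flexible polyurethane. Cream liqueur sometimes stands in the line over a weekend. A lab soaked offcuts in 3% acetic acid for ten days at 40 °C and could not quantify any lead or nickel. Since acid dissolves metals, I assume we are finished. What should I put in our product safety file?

For now, write that contact with cream liqueur is untested. An elastomer can give almost no lead or nickel to acid and still exceed a limit in 50% ethanol, the simulant relevant to your product. Lead can be over a hundred times higher. Ethanol might extract metals held in organic additives, although that explanation is unproven.

Ask the lab to run separate replicate offcuts in 50% ethanol and 3% acetic acid, with blanks for each. They should use 2 mL per cm², counting cut edges, for ten days at 40 °C. Your weekend stops require the full period, as lead that is unmeasurable after one day can fail later.

Then go through the metals individually, checking whichever result is higher against the limit. Expect acid to decide zinc and aluminium in most cases, while either liquid might decide lead.

Too few formulations have been examined to say that polyurethane in general is good or bad. If your hose fails and replacing it is costly, confirm the release in the liqueur itself.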